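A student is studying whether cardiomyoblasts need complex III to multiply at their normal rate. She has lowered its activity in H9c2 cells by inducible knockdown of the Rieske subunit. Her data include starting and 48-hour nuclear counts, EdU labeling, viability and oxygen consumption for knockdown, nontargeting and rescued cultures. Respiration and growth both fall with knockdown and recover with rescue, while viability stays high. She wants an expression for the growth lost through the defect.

Begin with how a count arises. With little death, N0 cells undergoing D doublings become N = N0 × 2^D, so D = log2(N/N0). The growth deficit is D(control) − D(treated).

That deficit contains both the effect of losing complex III and anything else the intervention does. When the intervention is 50 µM antimycin A, a fermentation-derived mixture, the second contribution may depend on the lot. One lot can arrest H9c2 cells while others leave them dividing, despite similar peroxiredoxin hyperoxidation. Repeats from one vial all carry the same contribution, so several lots must be compared before the deficit is assigned to the target.

Here, activity was lowered genetically. No antimycin preparation contributes to the deficit, and there are no lots to compare. The nontargeting and rescued cultures already address the side effects of knockdown.

She should therefore use the ordinary calculation. Within each independent experiment, she subtracts knockdown doublings from nontargeting doublings, then reports the mean and confidence interval. Showing the rescue and EdU results alongside supports attributing the slowdown to loss of the subunit.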